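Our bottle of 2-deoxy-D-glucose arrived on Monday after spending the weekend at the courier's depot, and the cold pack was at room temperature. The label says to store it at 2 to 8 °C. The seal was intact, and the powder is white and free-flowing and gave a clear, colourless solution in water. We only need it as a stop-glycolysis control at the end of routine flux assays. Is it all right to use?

Yes, go ahead and use it. Dry 2-deoxy-D-glucose is stable enough to take a weekend at room temperature, and the 2 to 8 °C on the label is for long-term storage. The main risk is moisture, and an intact seal, free-flowing white powder and a clear, colourless solution all say it is in good condition.

Keep it tightly capped in the fridge, ideally with desiccant, and let the bottle reach room temperature before opening so that water doesn't condense on the powder.

For the usual 50 mM final concentration, make a 500 mM solution (82 mg/mL) in assay medium for a tenfold dilution on injection. Adjust it to pH 7.4 at 37 °C, since a mismatch can distort the acidification reading. Your next routine run is all the confirmation you need: the acidification rate should fall to its usual floor after the addition.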